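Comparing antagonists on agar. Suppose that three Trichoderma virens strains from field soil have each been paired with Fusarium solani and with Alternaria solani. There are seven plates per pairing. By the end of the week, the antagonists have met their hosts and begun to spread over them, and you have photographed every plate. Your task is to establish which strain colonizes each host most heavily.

A colony has depth as well as area. Trichoderma can grow more densely over the same patch or enter along the agar beneath the host, so matching photographs may conceal different amounts of growth. The error varies with the host, and the limited evidence offers no general correction factor. Measure Trichoderma DNA in the entire host colony instead.

1. Keep the photographs as a record of spread, and note sporulation. Cut vertical sections through the contact zone of spare plates to see where your strains grow. Fluorescent labels help if you have them.

2. Gather all mycelium inside the host's outline, including the Trichoderma on top and the layer touching the agar. Leave everything outside it. Take the greatest care here, because no assay can count growth that a plug or shallow scrape left behind.

3. Weigh, freeze and homogenize each harvest individually, then extract DNA from a weighed portion.

4. Run absolute qPCR with Trichoderma-specific primers. The target must have the same copy number in all three strains, ideally one per genome.

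5. Fit Cq = a + b × log10(copies) to tenfold dilutions of a known standard. Check that efficiency, 10^(−1/b) − 1, is about 90–110%, that host-only DNA is negative, and that diluting extracts reveals no inhibition.

6. Calculate copies per reaction as N = 10^((Cq − a)/b). The colony total is N × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). Prefer this to Trichoderma's share of the DNA, which also rises when the host declines.

7. Compare log10 totals within each host, with plates as replicates. A mean difference d represents a 10^d-fold change.

Remember that spores and dead cells contribute DNA. A higher total does not by itself demonstrate parasitism, killing or protection of plants. To estimate suppression, add an assay specific to the host.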